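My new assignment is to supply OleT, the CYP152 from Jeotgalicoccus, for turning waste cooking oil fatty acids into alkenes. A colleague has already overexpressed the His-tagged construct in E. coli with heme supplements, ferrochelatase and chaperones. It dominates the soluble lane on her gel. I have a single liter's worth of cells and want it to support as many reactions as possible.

Before any column, I'll give the cleared lysate 16 hours with hemin, at 0.02 mg per mg of total protein. For 700 mg of protein, that means 14 mg. Afterward I'll spin, purify on nickel and desalt.

Going straight to purification could leave about half my OleT without its cofactor, however well the culture was fed. Filling sites in the lysate should bring occupancy near three quarters and increase holoenzyme by about half. That isn't established for every CYP152, so an untreated sample will be my reference for heme content and activity.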